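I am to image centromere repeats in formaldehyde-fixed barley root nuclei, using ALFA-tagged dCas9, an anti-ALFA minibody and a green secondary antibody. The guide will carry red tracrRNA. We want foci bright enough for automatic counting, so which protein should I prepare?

The species matters here, because tag scaling is established for fixed Arabidopsis centromeres and may not carry over to barley. In Arabidopsis, green relative to red climbs almost proportionally from three to twelve tags, so six per terminus gives about double the signal of three per terminus. Twelve per terminus looks worse, though only by eye. I'll prepare 6+6 and 3+3, keeping their linkers, and image equimolar amounts at identical exposures beside a no-guide control. If green roughly doubles with red and background steady, I'll count with 6+6.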